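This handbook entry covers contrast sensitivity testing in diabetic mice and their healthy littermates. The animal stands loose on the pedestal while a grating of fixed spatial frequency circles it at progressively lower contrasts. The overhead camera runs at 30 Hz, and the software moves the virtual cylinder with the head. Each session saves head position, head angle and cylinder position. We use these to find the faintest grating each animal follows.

A rushed session can mistake agitation for poor contrast vision. Fast recentering stretches the stripes on one side like a looming object, the mouse flinches, and the cylinder moves again. Prevent this cycle before collecting thresholds.

1. Place the cylinder at the mean of the last 20 head positions, starting with a buffer full of the first valid reading. This spreads each jump over about 0.7 seconds. Keep that duration if the camera changes.
2. Exempt stripe rotation and scored head angles from the average, since they are the stimulus and response of interest.
3. Do not substitute a dead zone or speed-adaptive filter. Both allow large, sudden shifts just when the animal flinches.
4. Tune on live mice, including at your highest contrast. Search the logs for head jerks that follow cylinder shifts and set off new ones, and increase the window until these runs stop. This is the decisive step. Replays cannot flinch, and the starting window is a working value that has not been rigorously tested.
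5. Use one window for diabetic and healthy animals, so that display behavior cannot explain a group difference.
6. Divide head-to-center offset by screen distance to estimate the largest spatial frequency error. For example, 8 mm at 200 mm gives about 4%, which fades as the mouse settles. A 5 cm pedestal limits the offset.
7. Score the share of frames with head velocity within 9°/s of the 12°/s grating. Subtract the share obtained from motionless gratings against the same velocity trace, because some matches occur by chance.
8. Verify the rig with a spatial frequency series in healthy C57BL/6 mice before varying contrast, because their expected values are known. The response should peak near 0.2 cycles/degree, and a logistic fitted to its decline should reach half-maximum near 0.4.
9. Repeat step 4 after changes to software, frame rate or latency, any of which could bring the cycle back.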